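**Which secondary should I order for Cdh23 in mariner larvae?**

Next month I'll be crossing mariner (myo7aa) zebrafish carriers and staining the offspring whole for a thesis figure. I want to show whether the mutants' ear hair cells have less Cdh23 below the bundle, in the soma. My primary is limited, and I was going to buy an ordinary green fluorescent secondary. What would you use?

Order a biotinylated secondary, Vectastain Elite avidin-biotin-peroxidase reagents and fluorescent tyramide. An ordinary fluorescent secondary gives you labelled bundles over empty-looking somata in both genotypes. Amplification uncovers the wild-type soma pool and its much weaker staining in mutants, using half as much primary.

Use primary at 1:500 and secondary at 1:250, each overnight at 4°C with thorough washing afterward. Let reagents A and B, each 1:100 in block, stand together for 20 minutes, then apply for 25. Wash, develop for 20 minutes in tyramide diluted 1:50 in prewarmed amplification buffer, stop and wash again.

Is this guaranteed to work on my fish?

It works for this protein in these cells after 48 hours of fixation (4% paraformaldehyde, 4% sucrose and 0.15 mM CaCl2 in PBS) and 9 hours in 5% Tween-20. I can't promise it under other conditions. Check that your wild-type somata stain, since blank ones cannot reveal a loss. For another target, you would first compare both methods on wild type, with target-deficient and no-primary controls.

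For your figure, amplify, develop all larvae identically and score somata separately.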